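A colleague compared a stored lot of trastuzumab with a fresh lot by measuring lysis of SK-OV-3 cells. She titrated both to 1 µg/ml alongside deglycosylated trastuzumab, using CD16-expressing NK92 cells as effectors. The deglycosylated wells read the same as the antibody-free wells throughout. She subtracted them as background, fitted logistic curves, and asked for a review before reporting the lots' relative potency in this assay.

Her subtraction is sound. Deglycosylated antibody becomes a misleading background when highly sensitive primary CD56+ cells meet antigen-rich targets, because it can then drive considerable killing at high doses. Her effectors were NK92 cells, and the control tracked the antibody-free wells across the entire range. Subtracting it therefore removed only background lysis.

She should complete the usual checks on replicate agreement, plateaus and parallelism, then report relative potency as the fresh lot's EC50 divided by the stored lot's EC50. No further controls are needed for that conclusion.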